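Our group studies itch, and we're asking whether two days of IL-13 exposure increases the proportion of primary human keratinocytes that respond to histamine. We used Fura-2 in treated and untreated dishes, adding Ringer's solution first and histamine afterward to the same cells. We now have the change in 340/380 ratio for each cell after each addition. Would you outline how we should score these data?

Fix an upper limit for your response threshold before you compare the groups. Pool the Ringer's responses from untreated dishes across experiments, and put the limit, C, above their noise and beneath clear histamine transients, in your own ratio units.

You need this because adding liquid disturbs cells mechanically. Should IL-13 heighten that sensitivity, your negative control will include real transients. Even a small reactive minority can lift a control-based threshold into the range of histamine responses, making treated dishes appear less sensitive.

Next, give each dish the threshold min(Ringer's mean + 3 SD, C), calculated from all its cells, and count histamine responses above it. Make a second count of Ringer's responses above C itself, so that any change in mechanical sensitivity stays visible.

The limit cannot tell you what caused a transient, so confirm with a histamine receptor antagonist. Experience with it comes from one neuronal culture system, so check that keratinocyte noise and responses are well separated and that your conclusion holds as C varies. If Ringer's evokes only noise, the limit will change little.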